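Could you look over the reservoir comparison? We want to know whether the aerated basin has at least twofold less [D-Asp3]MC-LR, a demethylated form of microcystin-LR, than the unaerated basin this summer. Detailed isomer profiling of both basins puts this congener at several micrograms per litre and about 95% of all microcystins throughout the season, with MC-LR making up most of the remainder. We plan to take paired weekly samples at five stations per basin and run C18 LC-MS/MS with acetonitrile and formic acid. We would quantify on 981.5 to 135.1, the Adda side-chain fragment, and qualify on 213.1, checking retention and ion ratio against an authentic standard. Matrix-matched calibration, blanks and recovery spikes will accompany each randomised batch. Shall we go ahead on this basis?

The main thing to settle is whether your signal belongs to the congener you name. Other demethylated forms, particularly [Dha7]MC-LR, share the 981.5 precursor and the Adda fragment, and can elute very close by on C18. In an uncharacterised reservoir, that could make a change in one isomer look like a change in another.

Here, though, your profiling puts the target at about 95% in both basins throughout the season, with MC-LR making up most of the rest. That leaves at most about 2.5% for all other isomers. Even if they coeluted completely and occurred in only one basin, a true ratio of 2.0 would move by roughly 0.05, assuming similar responses. Your qualifier also helps, because, from known microcystin fragmentation, 213.1 contains the methylated residue at position seven, which your target retains and the Dha7 form lacks. A special isomer separation would buy you almost nothing.

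MC-LR itself appears at 995.5, fourteen mass units away, and is too scarce for any plausible in-source contribution to matter. Doubly charged ions may take some of the target's signal, but the authentic standard undergoes the same partitioning in the same mobile phase.

Could you run out of range? Several micrograms per litre, or half that, is normally well above LC-MS/MS quantification limits, and your calibration would reveal flattening at the top. Different ion suppression or extraction losses between basins could mimic a difference, but matrix matching and recovery spikes address those, while randomisation keeps drift from tracking basin.

Patchy blooms will probably contribute more variation than the instrument. Five stations sampled in weekly pairs are a sensible answer to that, with the weekly basin ratios showing whether the seasonal difference clears twofold. A true ratio very near two would be hard to call under any practical design. Having only one basin of each kind would limit a claim that aeration caused the difference, but you are asking whether these two differ this summer.

I am confident that the method fits that question, so yes, go ahead as planned.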